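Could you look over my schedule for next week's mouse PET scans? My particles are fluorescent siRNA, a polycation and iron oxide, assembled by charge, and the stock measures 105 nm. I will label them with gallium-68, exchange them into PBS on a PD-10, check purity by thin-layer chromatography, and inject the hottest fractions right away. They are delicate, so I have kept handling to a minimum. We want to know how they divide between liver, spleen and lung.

Add a 0.22 µm filtration between the column and the mouse. The exchange into PBS can itself generate micron-scale aggregates, which pass a radiochemical purity check and could register as lung uptake. Filtering usually keeps roughly four fifths of the material.

This week, do a dry run with stable gallium. Take light scattering readings after the labeling, the column and the filter. The labeled particles must stay well below the pore size, so use the least chelator that labels well. Proceed if the filtrate has a single peak, has a polydispersity index under about 0.3, and releases siRNA on agarose only with heparin. Record recovery too, since experience beyond one platform is lacking and the benefit to lung readings is inferred from size.

On scan day, follow this order.

1. Wash the column with 25 mL PBS, load, and collect 0.2 mL fractions.
2. Combine about 1 mL where fluorescence and activity peak together.
3. Pass it through a sterile 0.22 µm PVDF filter.
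4. Assay the filtrate for purity, activity and concentration, using your own particles as standards.
5. Inject a volume equal to dose per kilogram × body mass ÷ filtrate concentration, after checking your volume limit and the remaining activity.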